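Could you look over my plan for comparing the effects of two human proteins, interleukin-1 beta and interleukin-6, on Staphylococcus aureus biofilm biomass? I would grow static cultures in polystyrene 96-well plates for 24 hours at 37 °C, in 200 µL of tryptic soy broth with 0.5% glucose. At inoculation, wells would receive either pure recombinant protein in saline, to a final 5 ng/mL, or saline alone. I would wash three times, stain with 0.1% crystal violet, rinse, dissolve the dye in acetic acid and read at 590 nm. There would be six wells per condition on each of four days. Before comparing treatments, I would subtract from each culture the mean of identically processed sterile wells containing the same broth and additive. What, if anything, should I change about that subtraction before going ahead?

What does the blank need to remove? It should capture absorbance from the plate and solvent, plus dye retained by the plastic, broth residue and additive without bacteria. Identically processed sterile wells with the matching additive cover all of these.

Could the cytokine itself hold enough dye to distort the comparison? Each well receives 5 ng/mL × 0.2 mL = 1 ng. If I generously assume that it binds its own mass of crystal violet, and that you dissolve this in 200 µL, the dye is at 5 µg/L. Dividing by about 400 g/mol gives roughly 1.3 × 10⁻⁸ M. With an extinction coefficient near 90,000 per molar per centimeter and a 0.6 cm path, the absorbance is 90,000 × 0.6 × 1.3 × 10⁻⁸, or about 0.0007. Even several times that would be negligible, including if the biofilm trapped protein that the sterile wells lost during washing.

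Could the protein coat the plastic and change its background staining? Tryptic soy broth supplies about 20 mg/mL × 0.2 mL = 4 mg of protein digest per well, so I expect the broth to dominate that coating. Any effect of the additive on cell-free plastic would appear in its own blank anyway.

Might something else in the preparations stain? Carrier protein would be a candidate, but your proteins are pure and in saline, and the control receives saline too.

Could the subtraction remove a real effect? The sterile wells contain no bacteria, so any change in attachment, growth or matrix production remains in the corrected reading. Biofilm might mask some plastic that stains in a blank, but that error can be only part of the background and should be largely shared across conditions.

Would I change anything, then? No, I would subtract exactly as you propose. I expect the three sets of blanks to agree within ordinary well-to-well scatter, and I am highly confident that the subtraction is sound for this comparison.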